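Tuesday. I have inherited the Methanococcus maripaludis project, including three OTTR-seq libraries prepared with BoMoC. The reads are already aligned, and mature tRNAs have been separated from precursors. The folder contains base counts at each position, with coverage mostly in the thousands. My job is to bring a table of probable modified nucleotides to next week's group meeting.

My instinct is to accept anything over 5%, but unmodified G and C often get that high. Would a separate background test for each base fix it? No, background varies among sites, and this depth makes the noisier ones significant. I need the rate cutoff itself to differ.

I'll test against each base's 75th-percentile rate and require adjusted p < 0.05, plus over 10% mismatches for G/C or over 5% for A/U. Significant sites falling short go on a moderate-confidence sheet. Since those limits are empirical, I'll check them against background plots for each base.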